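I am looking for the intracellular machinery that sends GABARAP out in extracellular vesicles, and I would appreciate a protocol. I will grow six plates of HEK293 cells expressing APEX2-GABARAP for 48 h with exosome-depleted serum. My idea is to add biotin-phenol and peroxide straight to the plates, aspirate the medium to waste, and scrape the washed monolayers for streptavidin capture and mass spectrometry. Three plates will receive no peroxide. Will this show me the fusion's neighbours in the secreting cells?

Yes, labelling on the plate suits this experiment. The approach fails when the sample is the released vesicles: in HEK293 cultures expressing APEX2-GABARAP, reagents added to conditioned medium leave those vesicles without detectable biotinylation, so they have to be pelleted and labelled separately. Your medium goes to waste, however. The protein you analyse comes from the monolayer, and the cells do become labelled under these conditions.

1. Incubate all six plates with 500 µM biotin-phenol for 30 min at 37 °C.
2. Give three of them 1 mM H2O2 for 1 min, and leave the other three as your planned controls.
3. Aspirate promptly and wash with PBS containing the usual quenchers, sodium ascorbate, Trolox and sodium azide.
4. Scrape the cells, lyse them in RIPA buffer and clarify the lysates.
5. Capture equal amounts of protein on streptavidin beads, then wash and digest for mass spectrometry.

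Go ahead with your six plates, and take the proteins enriched over the no-peroxide samples as candidate neighbours of GABARAP in the secreting cells.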